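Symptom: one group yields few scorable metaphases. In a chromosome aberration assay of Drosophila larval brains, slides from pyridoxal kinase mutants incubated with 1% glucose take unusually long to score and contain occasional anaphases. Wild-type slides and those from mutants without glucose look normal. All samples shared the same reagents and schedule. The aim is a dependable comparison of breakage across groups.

The likely cause is incomplete arrest. With glucose present, roughly two-fifths of mitotic cells in these mutants still have spindles after 90 minutes in 10 µM colchicine. Uniform handling cannot prevent this, because the resistance lies in the cells.

To confirm it, immunostain parallel brains for tubulin and count the share of mitotic cells with a spindle.

To reduce it, repeat the four-hour incubation with 1.7 mM tyrosine present throughout in every group. Dissolve the powder in warm saline, and add serum after cooling. Introduce the usual colchicine dose at 2.5 hours. About half the resistance should disappear, so a few anaphases may remain.

Avoid substituting pyridoxal phosphate, which improves arrest but also lowers the aberration frequency. Glycine is ineffective, and increasing colchicine exposure has not been evaluated.

Keep the counts you already have, as tyrosine does not appear to change breakage. Support for that is modest, so compare glucose-treated mutants with and without it yourself. For other alleles, sugars or tissues, look for surviving spindles before changing the medium.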